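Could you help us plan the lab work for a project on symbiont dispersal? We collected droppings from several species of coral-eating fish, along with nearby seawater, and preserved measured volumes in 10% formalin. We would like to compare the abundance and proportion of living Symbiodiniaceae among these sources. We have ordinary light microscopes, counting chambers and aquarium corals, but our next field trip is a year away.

You can start now by staining the preserved material with trypan blue. A viability dye sounds useless after fixation, but Symbiodiniaceae fixed alive in 10% formalin reportedly remain golden-brown, and only those dead beforehand turn blue. Simply counting undamaged cells would probably overestimate the living share by an unknown margin.

1. Check the stain yourselves, since validation is sparse and may not apply to long storage. Isolate symbionts from your aquarium corals, heat-kill a portion, and fix healthy, killed and mixed preparations. Store and process them as much like the samples as possible. Tune handling until healthy cells stay brown, killed cells go blue and mixtures read correctly. Report intactness instead only if separation fails.
2. With fumes contained, homogenize each sample for roughly five seconds. Collect what passes through 120 µm nylon mesh followed by 20 µm mesh.
3. Combine two volumes of 0.4% dye with three of filtrate, and allow a consistent five minutes.
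4. Count eight hemocytometer loads under brightfield using a 20× objective. Accept round cells of about 6–12 µm showing organelles and a conspicuous pyrenoid or accumulation body, and verify them at greater magnification. Record each as brown or blue.
5. Divide the brown count by the combined count to obtain the proportion alive at fixation. Multiply brown cells per milliliter in the chamber by the total dilution from fixative and stain to obtain their abundance in the source.
6. Use individual fish and separate water collections as replicates. Where you find no cells, retain a density of zero and leave the proportion undefined.

These counts miss completely digested cells, so avoid calling them gut survival rates. Nor does excluding dye establish that a cell could divide. To test that, culture fresh droppings on your next trip.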